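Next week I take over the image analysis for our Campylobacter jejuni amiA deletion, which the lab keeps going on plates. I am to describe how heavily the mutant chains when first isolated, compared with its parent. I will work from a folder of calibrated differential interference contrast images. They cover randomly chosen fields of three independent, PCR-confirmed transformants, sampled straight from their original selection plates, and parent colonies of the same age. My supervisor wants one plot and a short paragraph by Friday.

Does it matter that the strain is kept going on plates? Restreaking softens this mutant's defects: growth speeds up and the longest chains disappear within about five passages, going by bench impressions and micrographs of one strain. That causes trouble when someone images the descendants and takes them to represent the original isolate.

My images, though, come from the original selection plates. There are no restreaks between isolation and photography, and first isolation is exactly the stage I am asked to describe. Whether later recovery comes from altered expression or from selection of variants, it cannot change those pictures. This is an ordinary measuring job.

First, I'll load the calibration and hide the strain labels behind coded filenames, so that my expectations influence the tracing as little as possible.

Second, I'll set the scoring rules. A chain will be three or more cells joined end to end, which keeps normal dividing pairs out of that category. Every object I can follow gets a length measured along its midline.

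Third, I'll work through all the fields, recording length and, where the constrictions are clear, cells per object. Chains running out of the frame get a minimum length. Tangles that I can't trace get their own tally.

Fourth, I'll decode the files and calculate the median length, the range and the fraction of scorable objects that are chains for each sample. The three transformants are my biological replicates, however many cells each contributes.

Finally, I'll plot the length distributions next to the parent's, marking the minimum lengths with a separate symbol, and choose a representative field for each.

I'll start coding the filenames on Monday and deliver Friday's plot and paragraph from the folder as it stands.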